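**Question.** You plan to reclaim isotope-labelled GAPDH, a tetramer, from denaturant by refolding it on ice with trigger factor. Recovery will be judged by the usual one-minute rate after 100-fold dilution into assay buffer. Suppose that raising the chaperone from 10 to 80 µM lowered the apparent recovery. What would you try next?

**Model answer.** Every sample faces a cutoff suited to native enzyme, and anything merely delayed beyond a cutoff scores as incapable. Likewise, neurons in thick, cool tissue slices can seem resistant to a channel blocker on a thin-slice schedule, probably partly because it soaks in slowly.

Here, nearly folded subunits keep rebinding trigger factor after dilution, which slows their assembly. Initial rates miss progressively more as chaperone increases, so valuable protein might be discarded.

I would reassay the 80 µM sample with ample substrate, reading every 10–15 seconds for 30–60 minutes initially, because the lag can outlast ten minutes. Once the slope stops rising, I would take yield from the steepest linear segment relative to native enzyme, both blank-corrected, and treat the 10 µM sample identically to see whether any deficit remains.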